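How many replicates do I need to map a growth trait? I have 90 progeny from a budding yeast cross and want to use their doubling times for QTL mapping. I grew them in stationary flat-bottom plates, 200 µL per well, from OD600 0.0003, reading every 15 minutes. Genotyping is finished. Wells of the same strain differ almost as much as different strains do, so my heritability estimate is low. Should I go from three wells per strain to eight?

Raise the inoculum before adding wells. At that density, settled cells probably grow into isolated microcolonies. Your reader sees just a patch of each bottom, so colony placement enters your doubling times as nongenetic variance. That lowers heritability and mapping power, even if every well received nearly the same cell number. Light passing between colonies should also depress the OD, which averaging would not repair, although the size of that bias is poorly known.

Take a few progeny and set up log-phase cells at final spectrophotometer OD600 values of 0.003, 0.01 and 0.03, alongside your present density. Use at least four wells each, keep 200 µL, and leave the shaker off. Next day, look underneath. Choose the thinnest start that produces an unbroken, even layer and curves that lie on top of each other. Expect something near 0.01, though your reader may differ.

Then regrow the panel at that density and recalculate heritability. The variation remaining between replicate wells will tell you how many you need for mapping.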